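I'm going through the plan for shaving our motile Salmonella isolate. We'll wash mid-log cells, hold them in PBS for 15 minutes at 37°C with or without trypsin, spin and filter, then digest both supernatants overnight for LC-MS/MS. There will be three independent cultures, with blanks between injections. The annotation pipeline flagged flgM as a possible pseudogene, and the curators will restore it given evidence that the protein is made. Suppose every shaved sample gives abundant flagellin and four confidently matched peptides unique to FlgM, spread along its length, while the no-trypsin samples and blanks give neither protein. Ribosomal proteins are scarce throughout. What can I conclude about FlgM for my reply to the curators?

The instrument would be detecting peptides that reached a filtered supernatant. That speaks directly to whether a protein exists and only indirectly to where it was, and your curators are asking only whether it exists.

So consider what could give those peptides without your isolate making FlgM. A chance spectral match might explain one, but hardly four in three independent cultures. Misassigned flagellin fragments are unlikely given confident matches to unique sequences. Carryover should appear in the blanks, and contamination from the digestion reagents should appear in the no-trypsin samples, since those also get the overnight digest.

A damaged gene could still produce a short fragment, but peptides spread along the protein argue against a severe early truncation. The pipeline may instead have reacted to an assembly error or a misplaced start. Motility adds little either way, because cells lacking FlgM can still swim.

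The empty no-trypsin samples deserve a thought, because FlgM is a cytoplasmic anti-sigma factor that is exported through the completed hook and basal body. You might therefore expect some without shaving. However, washing removes what had accumulated, and a little intact protein released over 15 minutes could be lost on the filter or fall below detection. Trypsin might improve its recovery, or promote export by disturbing the flagella. Scarce ribosomal proteins argue against substantial lysis, but they cannot separate secretion from surface exposure. None of these routes undermines your reply, since each requires the cells to have made FlgM first.

With those results, I would tell the curators that the isolate produces FlgM, supported by four unique peptides in each of three independent cultures, and ask them to restore the gene. Before sending, map the peptides against the flagged defect, so you can say whether they span it or lie on both sides. Include that map and the spectra, and make no claim that FlgM is a surface protein or that you have shown it to function. I would be very confident that the protein is made, and I would not delay the reply for another experiment.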